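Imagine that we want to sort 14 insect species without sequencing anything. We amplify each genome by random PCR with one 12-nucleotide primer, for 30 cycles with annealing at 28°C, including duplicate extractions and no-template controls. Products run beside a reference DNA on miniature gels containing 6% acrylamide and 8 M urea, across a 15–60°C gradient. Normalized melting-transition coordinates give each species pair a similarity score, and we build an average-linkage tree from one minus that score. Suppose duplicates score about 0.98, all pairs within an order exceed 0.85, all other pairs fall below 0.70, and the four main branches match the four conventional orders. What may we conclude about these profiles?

The obvious reading is that the profiles carry enough taxonomic information to sort these insects into their orders. The primer samples a set of fragments from each genome, and their melting transitions depend on sequence, so we can compare genomes indirectly without reading any bases.

What could undo this is the fickleness of random PCR. At 28°C the primer tolerates mismatches, and differences in template quality or early amplification can change which fragments dominate. Gels and temperature gradients also vary. If those effects were as large as the differences between species, our tree could simply record accidents of preparation, since average linkage produces a tree from any set of scores.

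We have a direct measure of that variation, however. Independent extractions, normalized against the reference DNA, differ by only about 0.02. Species from different orders differ by more than 0.30, roughly fifteen times as much or more, and a gap of over 0.15 separates the least similar pair within an order from the most similar pair between orders. Variation of the size we observe could not bridge that gap, and it would have no reason to arrange 14 species into the four groups established independently by conventional taxonomy. With such clean separation, the groups do not depend on our choice of linkage method either.

The straightforward reading therefore holds. For these 14 species, the profiles are reproducible and recover membership of the four orders without sequencing.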